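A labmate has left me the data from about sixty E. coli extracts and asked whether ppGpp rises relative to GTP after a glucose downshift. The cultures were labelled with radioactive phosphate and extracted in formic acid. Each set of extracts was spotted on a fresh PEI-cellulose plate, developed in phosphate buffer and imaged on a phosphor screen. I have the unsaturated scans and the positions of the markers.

A quick integration could understate ppGpp if these sixty extracts had passed through one ion-pair C18 column. There, metals probably build up over successive injections and split the peak, which is why one flushes regularly with 50 mM EDTA, pH 8.0, and keeps anion-exchange HPLC in reserve. Our samples ran on fresh plates, though, so nothing could accumulate from run to run. I can quantify the spots normally. I will subtract local background, divide each signal by its phosphate count, four for ppGpp and three for GTP, and plot their ratio over time.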